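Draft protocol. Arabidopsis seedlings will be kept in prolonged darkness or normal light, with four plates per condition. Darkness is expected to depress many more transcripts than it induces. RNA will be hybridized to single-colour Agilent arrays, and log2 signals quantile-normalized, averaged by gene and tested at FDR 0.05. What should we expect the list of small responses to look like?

Comments. You are equalizing samples whose contents should differ mostly in one direction. Imposing a common distribution in such cases probably passes some of the change on to items that had none. As the light-dependent transcripts fall, steady genes could acquire small, reproducible offsets and be mistaken for a broad starvation response.

On Affymetrix arrays, intensity-dependent skew surviving RMA can account for most of a long list of modest hits. On your platform this is a suspicion, which the first step should settle.

1. Before testing, plot M, the log2 difference, against A, the average. Do this between groups, and for each array against gene means trimmed 25% at each end. Proceed normally if all are flat.
2. Otherwise, exclude controls, rank genes within arrays, and remove those with the most variable ranks in four equal rounds, re-ranking each time, to leave one set of 5,000.
3. Fit each array's lowess curve, span 0.25, to that set only, and subtract it from all genes.
4. Confirm that the plots flatten, run the tests, and treat hits found only without correction as doubtful.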